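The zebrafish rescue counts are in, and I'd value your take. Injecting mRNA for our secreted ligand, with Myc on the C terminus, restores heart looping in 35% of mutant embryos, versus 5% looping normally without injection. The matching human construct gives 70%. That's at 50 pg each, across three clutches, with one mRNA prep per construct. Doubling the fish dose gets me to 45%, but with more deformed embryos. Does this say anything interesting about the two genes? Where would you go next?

It suggests that the human protein can substitute for the fish one, which is good evidence of conserved function. I wouldn't yet conclude that it's more potent, because three clutches with one prep each only show that those two tubes of mRNA differ.

I'd consider these explanations, in order:

- The fish mRNA prep may be poorer. Capping, integrity and quantification all vary, so make at least two fresh preps of each in parallel, check them on a denaturing gel, and freeze single-use aliquots.
- Myc may hinder the fish protein. C-terminal tags can disturb ligand processing, secretion or receptor binding, and orthologs needn't tolerate them equally. Compare untagged versions. If the ligand has a cleaved prodomain, a tag just after the cleavage site often works better.
- Expression may differ. Confirm the full sequences and that the Kozak context, UTRs and polyadenylation signal match.
- The fish ligand may have a narrow useful dose range. The extra deformities suggest that it's active in the wrong places, although a dirty prep can do that too. Ectopic signaling can itself disrupt looping, so I wouldn't raise the dose further.

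Next, I'd inject fresh tagged and untagged mRNAs for both species at 12.5, 25, 50 and 100 pg, splitting each clutch across the constructs and including a GFP mRNA control. Score blind at about 48 hours, recording looping direction and deformities separately, then genotype. Injected wild-type siblings will show how much harm overexpression alone does.

If fresh preps close the gap, it was the RNA, and if removing Myc does, it was the tag. If the fish ligand deforms embryos before it rescues well, try expressing it from a promoter active in its normal tissue.

A human advantage that survives all this would be interesting. I'd then compare secreted, mature protein levels and swap signal peptides, prodomains or mature domains to find where the difference lies.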